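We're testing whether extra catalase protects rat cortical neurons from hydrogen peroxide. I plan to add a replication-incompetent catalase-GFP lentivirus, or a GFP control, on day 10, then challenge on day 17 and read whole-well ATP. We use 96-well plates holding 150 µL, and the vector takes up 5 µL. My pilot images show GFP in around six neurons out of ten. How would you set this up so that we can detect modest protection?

Raise your coverage first. Every neuron contributes to the ATP signal, so the four in ten lacking the construct dilute any protection, and extra wells won't remove that dilution. Many are probably missed because their hyaluronan-rich surroundings hinder the vector.

On day 10, prepare a fresh 90 U/mL solution of bovine testicular hyaluronidase in complete medium. Leave 95 µL of conditioned medium per well, pipette in 50 µL of the warm solution, and finish with 5 µL of vector. This gives 30 U/mL, which should increase transduction without measurable killing, whereas much stronger doses are toxic. Rock gently, allow at least two days, and then return to twice-weekly one-third medium changes.

Use the enzyme with both constructs. Support for it is still modest, so include undigested sister wells, score GFP among NeuN-positive cells on day 17, and check death on days 13 and 17. If digestion itself shifts peroxide sensitivity, cut back to 10 U/mL or leave it out.

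Finally, normalise ATP to each construct's unchallenged wells and compare the constructs across independent preparations.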